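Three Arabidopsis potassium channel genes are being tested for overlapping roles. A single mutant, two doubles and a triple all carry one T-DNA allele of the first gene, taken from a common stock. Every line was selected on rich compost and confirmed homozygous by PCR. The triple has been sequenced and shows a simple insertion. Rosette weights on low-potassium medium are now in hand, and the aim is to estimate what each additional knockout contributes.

Most people would first apply the triple's sequence to all four lines, since flanking DNA rarely recombines away. But linkage only preserves whichever version a founder carried. PCR reports an insertion junction and the loss of the intact allele, so a stock can pass while containing several versions. Each cross samples that mixture, and compost may conceal the consequences. A weight difference can therefore combine knockout effects with flanking differences.

To separate them, trace the founders and assemble long reads from each line's experimental generation. Reads accumulate in proportion to copy number, so two, three and four copies give window depths of about 1, 1.5 and 2 times the genome-wide median. Plot that ratio for several hundred kilobases each way, and resolve junctions with split reads.

Type individuals for any variant and test its cosegregation with weight. Score parental plants individually on low potassium, and rebuild the key genotype with an independent allele of the shared gene. Evidence from one locus cannot say how often relatives differ, so report only structures you examined.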